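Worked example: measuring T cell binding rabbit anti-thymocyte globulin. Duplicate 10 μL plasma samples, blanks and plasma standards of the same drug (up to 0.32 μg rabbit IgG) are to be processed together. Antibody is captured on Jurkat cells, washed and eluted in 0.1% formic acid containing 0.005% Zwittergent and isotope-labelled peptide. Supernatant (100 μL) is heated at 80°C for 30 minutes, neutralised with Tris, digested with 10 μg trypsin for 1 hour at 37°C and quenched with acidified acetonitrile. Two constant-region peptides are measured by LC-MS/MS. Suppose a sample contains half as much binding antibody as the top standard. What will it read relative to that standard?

Your comparison depends on whether the sample and standard lose the same fraction at each step, so the losses to worry about are those that change with antibody concentration.

Digestion is one candidate. IgG is fairly resistant to trypsin, and without reduction, an hour may not release every copy of the peptides even after heating in acid. However, 10 μg of trypsin is about thirty times the entire rabbit IgG input of the top standard, and only part of that input is captured. Cell-derived protein adds substrate, but about equally in every tube. The fraction digested should therefore be independent of the antibody amount. If both tubes released only 70% of their peptide, their ratio would still be one half. The labelled peptide does not correct for digestion, but the standards processed alongside do. To move the result from 0.5 to 0.6, the sample would need a 20% better yield than the standard, and nothing here suggests that.

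Capture could also flatten the response if the cells ran short of sites. The top standard contains about 2 pmol of IgG, of which only a minority binds T cells. Assuming roughly a tenth binds and you use around a million cells, that is on the order of 100,000 molecules per cell, spread over many antigens whose combined sites probably approach or exceed a million. Some scarce targets may fill, but strong overall saturation is unlikely, and your standards would show any curvature.

You should expect the sample to give about half the top standard's blank-corrected light-to-heavy ratio and to back-calculate to about half its concentration, with both peptides agreeing. That corresponds to about 0.16 μg of drug equivalents in 10 μL, or 16 μg/mL against 32 μg/mL.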